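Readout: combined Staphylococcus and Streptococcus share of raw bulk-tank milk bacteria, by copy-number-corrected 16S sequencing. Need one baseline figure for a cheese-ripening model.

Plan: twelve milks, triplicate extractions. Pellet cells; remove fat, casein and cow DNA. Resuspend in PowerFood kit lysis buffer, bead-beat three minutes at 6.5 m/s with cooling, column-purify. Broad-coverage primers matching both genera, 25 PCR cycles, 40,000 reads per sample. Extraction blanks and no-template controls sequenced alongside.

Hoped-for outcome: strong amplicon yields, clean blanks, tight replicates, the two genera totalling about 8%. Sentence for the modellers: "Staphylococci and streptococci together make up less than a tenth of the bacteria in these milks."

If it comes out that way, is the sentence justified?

I have 8% against a ceiling of 10%, so I need to know how much error that gap can absorb. At 40,000 reads, about 3,200 belong to the two genera, making sampling error negligible. Clean blanks would dispose of reagent contamination. Copy number is corrected, and matching primers with 25 cycles limit amplification bias.

What about recovery? A true 10% reads as 8% if these genera are recovered about 78% as efficiently as everything else. That is quite a small disadvantage.

Both are thick-walled cocci, harder to break than milk's Gram-negative bacteria. Three minutes at 6.5 m/s is vigorous, so I don't expect gross lysis failure, but I can't infer near-equal recovery from the setting. The earlier steps worry me too. Bacteria can associate with fat globules and casein, and staphylococci in particular can leave with the cream. Cow DNA removal might push the other way by destroying fragile bacteria. I have no grounds to assume these effects cancel.

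Would the hoped-for results expose any of this? Strong yields could come from the other organisms, blanks contain no cells to lose, and triplicates would repeat the same bias. I could see all three with a true share of 12%.

I therefore need relative recovery measured through the whole procedure. A DNA standard would skip the steps in doubt, as would cells added after cleanup.

I wouldn't send the sentence yet. I'd first spike aliquots of the raw milk, before any separation, with an independently counted whole-cell mixture of both genera and representative other milk bacteria, and process them beside unspiked aliquots. I'd give the modellers the recovery-corrected share, and say "less than a tenth" only if its upper uncertainty bound stays below 10%.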